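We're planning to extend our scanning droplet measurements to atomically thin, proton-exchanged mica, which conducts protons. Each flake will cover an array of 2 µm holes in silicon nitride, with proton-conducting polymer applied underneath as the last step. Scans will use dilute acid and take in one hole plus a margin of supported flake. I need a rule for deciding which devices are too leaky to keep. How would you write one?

Any such rule has to say where current is impossible in a healthy device, and that is awkward when a permeable crystal is draped over a perforated barrier. A fold in the crystal can roof over a tunnel. If the tunnel ends at a perforation, ions entering far from it can complete the circuit with nothing broken.

For you, the tunnels would be wrinkles in the mica, perhaps formed as the polymer goes on. Rejecting every device with current in the margin could then cost you good samples and exaggerate your failure rate.

Monolayer boron nitride can show real current along supported wrinkles that reach a polymer-backed hole, probably because they hold water. The observations are few, and I can't say that mica behaves alike, so build the test into your rule. Image each finished device by atomic force microscopy, in height and adhesion, over a field that includes the surrounding holes. A wrinkle may be fed by a hole that you never scan for current. Require flat supported mica, away from wrinkles and rims, to sit at the noise floor. Where the margin is active, superimpose the two maps. Keep the device if the activity tracks a ridge to a hole, and hold it for leak and damage checks if no connection appears.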